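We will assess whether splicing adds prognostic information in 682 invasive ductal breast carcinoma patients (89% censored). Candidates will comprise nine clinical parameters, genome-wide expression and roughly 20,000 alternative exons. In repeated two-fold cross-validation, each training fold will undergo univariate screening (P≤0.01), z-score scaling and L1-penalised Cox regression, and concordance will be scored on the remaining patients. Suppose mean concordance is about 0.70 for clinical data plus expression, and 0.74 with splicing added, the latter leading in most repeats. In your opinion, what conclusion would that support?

If this gain later proved false, where would I look? My first thought is that 20,000 extra candidates let the model fit noise. There are only about 75 events, or 37 per training fold, and screening at P≤0.01 could admit roughly 200 exons by chance. But screening, scaling and fitting all happen within the training fold, and concordance is scored on other patients. Noise fitted there should generally leave test performance unchanged or worsen it. To manufacture 0.04, I would need outcome information to leak across the split, and the described procedure offers no such route, provided the penalty is also tuned within training.

What cross-validation cannot see is a peculiarity shared by the whole cohort. Every repeat reuses the same 75 events, so leading in most repeats shows stability across splits, without supplying independent confirmations. With so few events, I would put the sampling uncertainty of the difference at roughly a few hundredths. That limits my confidence in its size, although it does not bias the comparison towards splicing.

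Similarly, a processing batch linked to both exon measurements and survival would carry into both folds. It would have to predict outcome appreciably while escaping the clinical and expression variables measured in the same patients. That is possible, but nothing given points to it, so I would not make it my leading explanation.

I would conclude that splicing adds modest prognostic information beyond clinical data and expression in this cohort, under this modelling approach. The gain amounts to about four more correctly ordered pairs per hundred comparable patient pairs, and it is a fair held-out estimate. An independent cohort would be needed to establish its size and generality, and the result does not by itself show that particular exons drive outcome or that the model would improve treatment decisions.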